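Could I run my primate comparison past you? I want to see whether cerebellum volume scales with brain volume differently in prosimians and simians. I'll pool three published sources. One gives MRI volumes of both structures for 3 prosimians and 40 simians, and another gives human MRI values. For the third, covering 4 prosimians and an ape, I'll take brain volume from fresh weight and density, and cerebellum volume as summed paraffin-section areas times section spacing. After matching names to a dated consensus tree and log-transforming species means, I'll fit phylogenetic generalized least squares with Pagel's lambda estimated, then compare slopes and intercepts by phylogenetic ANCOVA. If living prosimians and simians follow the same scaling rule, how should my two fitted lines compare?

Let's start with what each number physically measures. MRI gives us both structures in the same hydrated state, and fresh weight divided by density gives us something close to living brain volume. Paraffin sections, however, give us the cerebellum after dehydration and embedding, which typically remove roughly 30 to 50% of its volume. Multiplying areas by spacing does not restore that loss, so our third source pairs a shrunken cerebellum with an unshrunken brain.

Now we draw one true line for both groups and add our measurements. The third source's points fall roughly 0.15 to 0.30 log10 units below it. They make up four of our seven prosimians, but only one of about 42 simians. The prosimian average therefore drops by roughly 0.09 to 0.17 log units, while the simian line barely moves. That is substantial for such a tight anatomical relationship. Estimating Pagel's lambda will not remove it, because method largely follows ancestry and the model cannot tell shrinkage from evolution.

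So even with identical living scaling, we should expect the prosimian line to sit lower, by roughly 20 to 30% in cerebellum volume, depending on phylogenetic weighting. If the sectioned species are also the smaller-brained prosimians, it will look steeper too. The ANCOVA could declare a false difference, although seven species may not give significance. Before fitting, we should correct each sectioned cerebellum by that specimen's ratio of fresh to section-derived whole-brain volume, checking that the source has not already done so. Failing that, we should use MRI alone and accept that three prosimians give a weak test.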